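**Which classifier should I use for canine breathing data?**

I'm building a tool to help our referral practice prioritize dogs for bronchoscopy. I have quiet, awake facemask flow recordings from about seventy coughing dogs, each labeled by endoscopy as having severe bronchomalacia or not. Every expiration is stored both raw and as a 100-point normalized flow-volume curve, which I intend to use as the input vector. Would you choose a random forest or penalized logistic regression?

Use penalized logistic regression, but change the inputs first, because they matter more than the model.

The signature of severe bronchomalacia can be a brief rush of air followed by a lengthy low-flow tail. Your 100 points are allocated by volume, so a phase that lasts most of expiration but carries little air gets hardly any of them. You cannot count on a scooped curve either, as the usual scooping index can be the same as in health. Build features from the raw time series.

1. **Segment carefully.** Keep five to ten consistent breaths per dog and remove any zero offset. Require sustained inspiration to terminate an expiration, or noise will chop off the tail. The resulting duration is Te.
2. **Compute the low-flow fraction.** On flow versus time, locate the point after peak expiratory flow (PEF) where flow goes under 0.25 × PEF. Divide the expiratory time remaining by Te.
3. **Compute the area percentage.** Plot V(t), the air not yet exhaled, versus time, and evaluate 100 × ∫V(t)dt / (tidal volume × Te) across expiration. A straight decline gives 50%, while the exponential-looking decline of early emptying gives much less.
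4. **Add PEF / peak inspiratory flow.** This weaker feature tends to go up in affected dogs.
5. **Reduce to one row of medians per dog.** View the traces to verify that tails repeat and are not leaks or resting pauses, particularly where features disagree or are intermediate.
6. **Set a benchmark.** Flag dogs whose fraction exceeds 0.14 or whose area is no more than 31%, and see whether your model does better on held-out dogs.

That benchmark is tentative. Nobody should assume it works for large breeds, milder collapse, or telling collapse from other coughs, which is exactly your task. Validate it using endoscopy graded without knowledge of the breathing data. Loop shape can remain a secondary feature because bronchitis can cause scooping. Finally, don't let a low score deny a dog bronchoscopy, since collapse can be present with normal values.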